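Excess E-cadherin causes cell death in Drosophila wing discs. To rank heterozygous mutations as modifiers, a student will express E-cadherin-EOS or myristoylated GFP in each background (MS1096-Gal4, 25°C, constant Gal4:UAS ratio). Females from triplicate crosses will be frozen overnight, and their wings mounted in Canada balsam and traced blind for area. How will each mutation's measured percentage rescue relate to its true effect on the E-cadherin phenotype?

Let's start with what we trace. Wing area reflects how many cells survive, how large they are and how flat the blade lies. Could E-cadherin shrink it through proliferation, cell size or shape as well as death? It could, and that would matter if we claimed to be counting apoptotic cells. But we are ranking modifiers of the E-cadherin phenotype, and those routes belong to that phenotype. Folding could hide some area, though it would have to rival the differences between mutations to reorder them, which is unlikely for clear modifiers in flattened mounts.

Now suppose a mutation does nothing to E-cadherin's action but makes every wing 5% larger. We would see that increase in its GFP partner too, so it cancels in the ratio. Matching the UAS load prevents false rescue by Gal4 dilution, and using only females keeps the dosage of the X-linked driver consistent.

So we expect measured rescue to track the true effect, without substantial systematic bias. We divide E-cadherin area by GFP area in each background, then ask what fraction of the wild-type deficit is restored. Moving from 0.60 to 0.80 is 50% rescue, neutral mutations sit near zero, and enhancers go negative. Attributing a hit specifically to reduced death would take disc staining, but the ranking stands.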